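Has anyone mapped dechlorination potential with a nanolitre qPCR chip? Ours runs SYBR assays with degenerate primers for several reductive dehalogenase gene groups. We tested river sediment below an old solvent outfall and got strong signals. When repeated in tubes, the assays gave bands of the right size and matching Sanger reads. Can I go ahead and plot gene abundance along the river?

**Best answer:** Label the values as apparent copies for now, because they may be too high. Shrinking the reaction does not stop broad primers from copying unrelated genes or SYBR from counting them. One band can hold many different sequences, most too rare individually to disturb a Sanger read.

Put uncontaminated sediment from the same reach on the chip. Then, for each assay, deep-sequence products from strong, weak and uncontaminated samples, with adapters on all primers at their original ratios. Merge, filter and cluster the reads at about 97% identity. Search a general nucleotide database, starting with 70% identity and coverage to known targets, and confirm candidates through annotations and a reference tree.

Now compute apparent copies × (target reads / total filtered reads), both including and excluding unresolved reads as target. Does the outfall still stand above background? Library preparation distorts proportions, so use this to test your conclusion without presenting it as a corrected count. Assays with a small target fraction or no surviving contrast need new primers based on confirmed local sequences.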